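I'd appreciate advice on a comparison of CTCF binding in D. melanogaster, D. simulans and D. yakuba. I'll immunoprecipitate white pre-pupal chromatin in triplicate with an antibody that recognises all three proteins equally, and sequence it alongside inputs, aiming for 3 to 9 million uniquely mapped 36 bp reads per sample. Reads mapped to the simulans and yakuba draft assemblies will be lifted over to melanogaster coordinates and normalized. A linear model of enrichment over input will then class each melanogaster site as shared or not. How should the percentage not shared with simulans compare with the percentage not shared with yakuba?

I'd start from the tree. Melanogaster and simulans separated roughly 2 to 5 million years ago, and yakuba branched off about twice as far back. Binding sites turn over as motifs and their surroundings mutate, so yakuba has had considerably more opportunity to differ. With equal antibody recognition and matched stages, I need to ask whether anything technical could overturn that.

My first thought is that thin coverage could hide real binding and make conserved sites look lost. Three to nine million 36 bp reads give only about one- to threefold coverage of the roughly 120 Mb euchromatic genome. However, ChIP concentrates reads at bound sites, CTCF gives sharp peaks, and there are three replicates with inputs. A model comparing enrichment also treats sparse counts as uncertain, so it is less vulnerable than overlapping separate peak lists. I'd expect some weak sites to be misclassified, but reversing the order would require a large loss of signal specific to simulans, and nothing in the sequencing plan suggests one.

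I also wonder about the draft assemblies and liftover. Gaps in simulans could mimic losses, and its older mosaic assembly is patchier than the yakuba one. But those gaps would remove input reads too, so they can be recognised and excluded, while alignment failures from sequence divergence will tend to affect yakuba more. I'd score only sites that lift over uniquely and have adequate input coverage in all three species. These effects could move the percentages by a few points, which is probably less than the difference produced by doubling the evolutionary distance.

So I expect the percentage not shared with simulans to be clearly lower than the percentage not shared with yakuba, with most sites shared in both comparisons. The ratio may be less than twofold, since classification errors add a floor to both figures, but the design should recover that order.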